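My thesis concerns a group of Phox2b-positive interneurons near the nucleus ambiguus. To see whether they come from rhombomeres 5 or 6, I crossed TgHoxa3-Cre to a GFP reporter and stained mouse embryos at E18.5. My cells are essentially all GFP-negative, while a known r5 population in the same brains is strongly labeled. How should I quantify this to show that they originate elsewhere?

Repeat the tracing with MafB-Cre before you claim another origin. Despite its usual description, TgHoxa3-Cre leaves caudal r6 unrecombined, while MafB-Cre takes in r5 and all of r6. A population born in that gap would look just like yours. Your control shows that Cre works in r5, but cannot show where it stops working.

Set up three separate crosses, using MafB-Cre, TgHoxa3-Cre and the r3/r5 driver Egr2-Cre. Use the same reporter throughout, preferably a nuclear one, since Phox2b staining is nuclear.

Collect matched embryos when your cells are being specified, perhaps at E11.5. Take the caudal edge of the Egr2-Cre r5 stripe as the start of r6, and measure how far beyond it each of the other lines labels. Don't settle for seeing GFP alongside the otic vesicle. The evidence for these limits is narrow, and your reporter and strain could move them.

Next, count your population in each animal from each cross. The fraction you want is GFP-positive, Phox2b-positive cells divided by all Phox2b-positive cells in that group.

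If it is high in all three crosses, assign the cells to r5. If it is high with MafB-Cre and TgHoxa3-Cre but negligible with Egr2-Cre, assign them to rostral r6. If only MafB-Cre labels them, caudal r6 is the likely source. If MafB-Cre also leaves them blank, and you have confirmed its coverage, your original claim is supported. A middling fraction could mean either several sources or patchy recombination.

Before trusting a MafB-Cre positive, check whether your neurons switch on Cre later, because MafB also appears in some differentiated neurons and in microglia. If you can, delete a gene these cells require with each driver and see whether their loss follows the labeling.

Should the extra mice be unobtainable, write that the cells do not derive from r5 or rostral r6 and that caudal r6 was not tested.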